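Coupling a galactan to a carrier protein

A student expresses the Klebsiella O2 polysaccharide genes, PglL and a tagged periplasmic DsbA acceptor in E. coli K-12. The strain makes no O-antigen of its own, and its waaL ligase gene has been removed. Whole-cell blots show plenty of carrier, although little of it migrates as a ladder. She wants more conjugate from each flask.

Tuning induction is tempting, but K-12 retains O-antigen genes that can suppress foreign glycosylation. First measure conversion on an unsaturated tag blot: divide ladder signal by ladder plus unmodified signal, subtracting background throughout. If it is low, try deleting wbbH through wbbL, preserving wecA. Compare both hosts under identical conditions for conversion and purified conjugate sugar per litre. For this glycan and enzyme, yield can rise about an order of magnitude. The benefit is not established generally, and some systems convert well with these genes present, so measurement comes first.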